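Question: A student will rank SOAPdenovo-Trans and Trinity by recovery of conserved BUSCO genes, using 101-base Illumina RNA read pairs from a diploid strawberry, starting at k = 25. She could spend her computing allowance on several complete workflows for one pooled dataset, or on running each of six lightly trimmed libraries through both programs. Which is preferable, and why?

Model answer: The second design tests unlike candidates at a single setting. That rewards whichever has its optimum nearby, and replication merely repeats the bias. Likewise, a bacterial mutant can appear to have lost indole's protection against antibiotics when it only needs another dose.

Here the fixed setting is light trimming, which marginally helps Trinity but can halve SOAPdenovo-Trans's recovery at k = 25, exaggerating Trinity's superiority.

She should take the first route, because assemblers need different trimming. After Rcorrector, she should trim lightly for Trinity, but give SOAPdenovo-Trans reads processed with Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, despite losing nearly a quarter. Its runs should include k = 21 and multiple k-mers, which can erase or reverse Trinity's lead.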